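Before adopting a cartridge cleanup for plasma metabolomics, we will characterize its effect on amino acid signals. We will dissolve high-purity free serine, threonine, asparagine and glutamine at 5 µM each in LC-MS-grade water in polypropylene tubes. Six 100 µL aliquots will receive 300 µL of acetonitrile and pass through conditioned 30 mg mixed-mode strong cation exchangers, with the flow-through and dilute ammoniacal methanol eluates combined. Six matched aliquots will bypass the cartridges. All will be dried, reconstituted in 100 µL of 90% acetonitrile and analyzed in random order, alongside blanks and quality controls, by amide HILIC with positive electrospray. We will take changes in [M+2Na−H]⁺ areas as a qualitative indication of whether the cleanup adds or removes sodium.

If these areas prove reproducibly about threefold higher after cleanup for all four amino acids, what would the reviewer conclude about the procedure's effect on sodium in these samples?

The area of a doubly sodiated ion depends on how much amino acid reaches the source, how efficiently it ionizes and how much sodium accompanies it. The question is whether either of the first two could plausibly explain a threefold rise.

In plasma, they could. Removing salts and phospholipids can relieve suppression so much that an adduct signal grows even as sodium falls. These samples, however, contain pure free amino acids in clean water and polypropylene, so there is little suppressing material or sodium to remove. Both arms start with the same amount of analyte and finish in the same volume, and the cartridge cannot create more. Pooling the flow-through and eluate limits losses, which would in any case lower the signal. Better redissolution after cleanup is conceivable in 90% acetonitrile, but a similar threefold gain for four compounds at such low concentration seems unlikely. Random injection order makes drift an equally poor explanation.

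The cleanup also brings materials of its own into contact with the sample. A strong cation exchanger carries counterions, which may include residual sodium after conditioning, and ammonium in the eluent can displace them into the collected fraction. The ammoniacal methanol may itself carry sodium from its reagents or from glass storage. Drying removes the ammonia and solvent but leaves that sodium behind. Against such a clean background, a small addition could markedly increase an ion that requires two sodium atoms. Ammonia could also promote some deamidation of asparagine and glutamine, but that would reduce their signals and would not explain the rise for serine and threonine.

I would conclude, with fairly high confidence, that the procedure adds sodium to these samples, and I would accept the proposed qualitative readout. The claim belongs to the procedure as a whole, since the comparison does not separate the cartridge from its solvents, and it does not mean that sodium rose threefold. It should also stay confined to these standards, because plasma starts with so much sodium that the net effect there could be different.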